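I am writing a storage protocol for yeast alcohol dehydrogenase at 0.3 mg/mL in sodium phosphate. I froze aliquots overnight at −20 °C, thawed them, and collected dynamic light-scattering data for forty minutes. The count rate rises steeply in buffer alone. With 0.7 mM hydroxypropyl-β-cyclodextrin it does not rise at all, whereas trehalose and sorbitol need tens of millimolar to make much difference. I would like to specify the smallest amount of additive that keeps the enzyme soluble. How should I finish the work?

Centrifuge the thawed samples and measure how much enzyme is left in solution. Until then, recovery is unknown. Freezing did its damage before you started collecting, and the largest particles dominate the count rate. The cyclodextrin could give that steady signal just by halting aggregate growth, with nearly all your enzyme already insoluble.

1. Freeze a series of each additive, from about 0.1 mM up to 100 mM for cyclodextrin and a few hundred millimolar for trehalose and sorbitol. Include buffer-only aliquots and keep matching enzyme unfrozen. Low doses help some proteins, but preventing precipitation can take tens of times the dose that steadies the signal. If you add polysorbate 80, test it only around 0.2–0.8 mM.

2. Thaw, spin and read the protein absorbance, A, of each supernatant. Calculate the precipitated fraction as 1 − A/A₀, where A₀ belongs to never-frozen enzyme. Prefer an ultracentrifuge, as a benchtop spin may remove less. Select the additive and dose at which loss reaches zero, even if this reverses your present ranking.

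3. Use the kinetics to describe aggregate growth. Fit initial rates to v/v₀ = 1/[1 + (L/L₅₀)^h], where v₀ is the rate without additive, L is the dose and h is the steepness. L₅₀ halves the rate and should not go into the protocol as a protective dose.

4. Examine the earliest hydrodynamic radii, which you can do today. A stationary population near a micron means aggregates had already formed. Avoid relying on number-weighted plots, which favour small particles even in badly precipitated samples.

5. Compare the surviving enzyme with unfrozen material by sedimentation velocity, calorimetry or circular dichroism. Soluble protein may be small associates instead of native tetramer, and a missing melting transition means folded protein has been lost. Concentrated cyclodextrin can itself destabilise a protein.

The evidence on doses comes from very few proteins, so repeat the series if you change the enzyme, buffer or stress. Assay activity before issuing the protocol, because none of these measurements establishes it.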